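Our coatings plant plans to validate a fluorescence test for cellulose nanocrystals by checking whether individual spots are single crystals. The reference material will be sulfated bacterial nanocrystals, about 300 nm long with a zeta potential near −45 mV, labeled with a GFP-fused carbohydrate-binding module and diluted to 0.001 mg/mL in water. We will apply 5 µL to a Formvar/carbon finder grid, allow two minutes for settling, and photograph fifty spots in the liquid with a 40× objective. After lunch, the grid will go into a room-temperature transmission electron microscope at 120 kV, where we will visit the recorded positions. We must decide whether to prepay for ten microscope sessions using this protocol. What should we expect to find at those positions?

For a recorded position to mean anything, the object we photograph has to stay there until it reaches the electron beam, so we should start with where it is in the drop.

A 300 nm crystal doesn't appreciably settle in two minutes, because Brownian motion overwhelms gravity. Some will diffuse to the film, but at −45 mV in water they have no electrostatic reason to stick to neutral or negatively charged carbon. The protein label might anchor a few, although carbon tends to quench fluorophores lying against it. Since a 40× objective has a focal depth of a micrometer or more, many spots that appear to be on the film could be moving above it.

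Then the water has to go, either over lunch or in the airlock. Evaporation drives flow, and the retreating meniscus can sweep up loose crystals and push them together. Their charge keeps them apart in suspension, but won't reliably do so during drying. The finder grid returns us to the same patch of film, whatever has happened to its contents.

Would that patch be empty? We apply 5 µL × 1 ng/µL = 5 ng. Assuming a crystal measures 300 × 20 × 10 nm, its volume is 6 × 10⁻¹⁷ cm³, which at 1.6 g/cm³ weighs about 10⁻¹⁶ g. That gives 5 × 10⁻⁹ / 10⁻¹⁶ = 50 million crystals on roughly 7 million µm² of grid, or about seven per µm², unevenly spread. We could easily find an unrelated single crystal and count it as confirmation.

We should therefore expect bare patches, faint unstained rods and drying aggregates, with little correspondence to our fifty spots. We can be quite confident of that mismatch, though not of the deposit pattern, and shouldn't prepay.

Instead, we should book one pilot session, adsorbing the crystals to a polylysine-coated grid and rinsing off unbound material. We should also photograph the same fields before and after drying, using only spots that remain visible and in place.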